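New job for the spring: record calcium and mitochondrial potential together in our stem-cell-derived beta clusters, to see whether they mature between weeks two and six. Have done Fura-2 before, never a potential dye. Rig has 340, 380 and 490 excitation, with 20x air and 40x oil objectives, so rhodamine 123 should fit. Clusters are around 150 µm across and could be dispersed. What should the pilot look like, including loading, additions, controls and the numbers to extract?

Use intact clusters with rhodamine 123 in quench mode, dispersing only if you need single-cell heterogeneity. Attach them to Matrigel-coated coverslips overnight. Load 2 to 4 µM Fura-2 AM for 45 minutes in 2.8 mM glucose, adding 10 µg/mL rhodamine for the last 15, then wash for 15.

Perifuse at 37°C, imaging all three excitations every five seconds at 20x (check it transmits 340). Record five minutes of baseline, 15 of 16.7 mM glucose, ten of washout, then 30 mM KCl and finally 5 µM FCCP. Glucose should dim rhodamine and FCCP brighten it. Include single-dye and buffer-switch controls, ideally with primary islets.

Extract basal Fura ratio, calcium response area, delay, fraction responding, and rhodamine's drop relative to its FCCP rise. That last number also depends on mitochondrial content and resting potential, which may change with age, so interpret it alongside calcium. Start with ten clusters per age, then repeat across three differentiations.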